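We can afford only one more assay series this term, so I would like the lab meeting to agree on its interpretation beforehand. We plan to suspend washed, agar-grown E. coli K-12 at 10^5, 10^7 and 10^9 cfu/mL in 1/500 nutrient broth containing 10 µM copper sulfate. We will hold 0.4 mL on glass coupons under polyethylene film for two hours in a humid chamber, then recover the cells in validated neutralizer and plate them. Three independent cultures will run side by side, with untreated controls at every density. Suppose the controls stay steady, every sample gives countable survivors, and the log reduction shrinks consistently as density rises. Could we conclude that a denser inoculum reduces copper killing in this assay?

The cells are both the targets of copper and a sink for it. At 10 µM we have about 6 × 10^15 copper ions per millilitre, which gives sixty billion per cell at the lowest density and six million at the highest. Bacterial envelopes can bind millions of metal ions, so the densest suspension could appreciably lower the available copper. That would be a way in which density reduces killing, however, and our claim does not require equal free copper or greater resistance in individual cells.

The film spreads the drop, but it also restricts gas exchange. Dense cells could use up oxygen, changing copper's oxidation state and toxicity. Again, that would follow from changing density within this assay, and steady untreated controls would show that confinement alone causes no net loss.

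The dilute broth both binds copper and feeds cells. Its binding capacity is the same throughout, and washing limits any extra material carried over from the agar. Its few tens of micrograms of nutrients per millilitre could support proportionally more growth in the sparse suspension, but steady controls would exclude a meaningful distortion of our baseline over two hours.

The neutralizer stops the exposure, but it also dilutes the sample and so helps set our detection limit. We start with 40,000 cells on the sparsest coupons and 400 million on the densest, so the measurable range differs by four logs. That would matter if any plates were blank, whereas countable survivors everywhere make each reduction a real measurement. Comparing each with its own density control also accounts for ordinary recovery losses.

So yes, if the trend holds across all three independent cultures as described, we can conclude with good confidence that a denser inoculum reduces copper killing in this assay. The wording claims an effect under these conditions, which is exactly what the design tests, and we should run the series as planned.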